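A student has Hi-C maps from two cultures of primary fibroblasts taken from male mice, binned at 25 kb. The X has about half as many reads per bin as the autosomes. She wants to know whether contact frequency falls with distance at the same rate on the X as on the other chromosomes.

Start from what an unphased map counts. For n copies of a chromosome, the signal at separation s is proportional to n[C(s) + H(s)], where C describes contacts within one copy and H describes contacts with its homolog.

Where homologs pair along their length, as in flies, going from two copies to one removes H and probably changes C too. Simulations predict that the lone fibre refolds and gives a shallower curve, so pairing would need its own control.

These are mouse fibroblasts, whose homologs normally occupy separate territories. H is negligible, and each autosome already folds without a partner. The signal reduces to nC(s), whose logarithm is log n + log C(s). Copy number therefore moves the intercept and leaves the slope alone, so the ordinary comparison is right.

Downsample raw cis counts to equal coverage per bin and balance each chromosome separately, omitting the first two diagonals. Take the median at each separation and fit log P = a + b log s, starting with 50–375 kb. Then check in both cultures whether the X slope lies outside the autosomal spread.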